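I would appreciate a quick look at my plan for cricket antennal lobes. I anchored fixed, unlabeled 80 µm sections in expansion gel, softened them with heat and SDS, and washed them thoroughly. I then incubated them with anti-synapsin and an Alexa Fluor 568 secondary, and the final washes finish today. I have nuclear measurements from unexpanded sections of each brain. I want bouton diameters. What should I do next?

Most people would simply expand and image, and that is right here. A second antibody round helps when sections were stained before gelation and proteinase K digestion, which remove fluorescence. Your antibodies went on after gelation and softening, so they suffered no such loss. Go ahead with six 15-minute water changes and collect your stacks. For each specimen, divide the mean expanded nuclear diameter by the mean unexpanded diameter, using ten nuclei of one cell type per section. Divide your bouton diameters by that factor.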